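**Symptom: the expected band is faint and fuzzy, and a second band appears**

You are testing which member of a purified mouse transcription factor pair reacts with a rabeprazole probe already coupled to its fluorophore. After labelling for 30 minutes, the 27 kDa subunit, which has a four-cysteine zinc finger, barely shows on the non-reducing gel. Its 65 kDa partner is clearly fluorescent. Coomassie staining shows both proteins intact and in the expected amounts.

**Likely cause.** The probe may have reached the zinc finger and then left. It forms a disulfide that uncapped cysteines can cleave or pass to the partner. A quench after labelling comes too late.

**Remedy.** Cap those cysteines first with N-ethylmaleimide (NEM), keep it in the tube, and shorten the reaction. The metal largely protects the finger's ligands without stopping probe capture.

1. Dilute the pair to 0.2 mg/mL in Tris-buffered saline, pH 7.5, containing no reductant or chelator.
2. Incubate 10 µL with 10 µL of freshly dissolved 40 mM NEM for 10 minutes at room temperature.
3. Pipette in 10 µL of 3 µM probe.
4. At 2.5 minutes, add non-reducing loading buffer.

**Check.** Look for a tighter, stronger target band and a fading partner. Reduction after labelling should erase the signal. NEM itself is not a negative control.

**If the problem persists.** Support for this fix is narrow, so try 0, 1, 10 and 50 mM NEM and adopt the lowest effective dose. Pretreatment will not suit a readily alkylated finger or a free-cysteine target.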